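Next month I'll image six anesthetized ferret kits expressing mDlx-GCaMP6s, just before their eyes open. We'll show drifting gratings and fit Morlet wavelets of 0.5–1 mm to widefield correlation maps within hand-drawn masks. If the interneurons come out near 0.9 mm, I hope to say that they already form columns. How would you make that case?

Most people would first point out how close 0.9 mm is to the familiar 0.8 mm column spacing. Unfortunately, a flat map inside your mask also produces roughly 0.9 mm.

Instead, fill each kit's mask with a constant, repeat the identical fit, and test the paired differences across kits. Look for regularly recurring patches in the measured maps as well. At this age, expect evoked interneuron values to resemble the flat ones, although hidden columns remain possible. Unless you see both patches and separation from the flat maps, leave the claim out and call the spacing undetermined.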